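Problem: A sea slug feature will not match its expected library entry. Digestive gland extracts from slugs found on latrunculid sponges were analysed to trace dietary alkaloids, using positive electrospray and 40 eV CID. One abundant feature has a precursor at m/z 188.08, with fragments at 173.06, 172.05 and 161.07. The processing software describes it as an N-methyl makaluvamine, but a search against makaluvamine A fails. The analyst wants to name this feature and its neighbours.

The precursor at m/z 188.08 fits the bare protonated makaluvamine core, which leaves no carbon to spare for a methyl group. An N-methyl version would appear at 202.0975.

Cause: The software probably read 173.06 and 172.05, the losses of •CH₃ and CH₄, as proof of methylation. Methyl-free makaluvamine I also undergoes both losses, seemingly through a rearrangement of its core. Narrowing the tolerance changes nothing, because a real methyl leaves with exactly the same mass.

Remedy: Switch off that software rule and reprocess the features.

1. Determine the instrument's mass offset using known compounds.
2. Find each feature's family. Unbranched makaluvamines tend to lose HCN, which explains 161.07 here, and CH₃NO. Comparably small damirones tend to lose CO. Ions at m/z 249–251 suggest discorhabdins, and one at roughly 211.04 suggests tsitsikammamines.
3. Above all, demand a 14.0157 Da increase over the family's unmethylated parent in both the precursor and the core-bearing fragments. Look for 202.0975 replacing 188.0818 in makaluvamines, or about 159.05 replacing 145.03 in tsitsikammamines.
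4. Account for other sources of mass. Every retained bromine contributes 77.9105 Da. An additional carbon may belong to an O-methyl, an S-methyl or a side-chain remnant, as in the m/z 201 fragment of unmethylated makaluvamine D.
5. Report "putative N-methyl" when the formula and fragment shifts concur or an N-methyl reference matches. Report "putatively unmethylated" when that evidence indicates no methyl, as it does here. Anything else stays unassigned.

Verification: Inject makaluvamines I and A and confirm that only A is called methylated. Trust the strength of the methyl loss only if it cleanly divides several standards of each type in that family. Fixing a methyl's position takes NMR or a retention time and spectral match to a standard.

Limits: This unvalidated procedure draws on one QToF, one energy and largely tentative identifications. Its markers miss putative 16,17-dehydro tsitsikammamines, and none is established for N-methyl discorhabdins.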